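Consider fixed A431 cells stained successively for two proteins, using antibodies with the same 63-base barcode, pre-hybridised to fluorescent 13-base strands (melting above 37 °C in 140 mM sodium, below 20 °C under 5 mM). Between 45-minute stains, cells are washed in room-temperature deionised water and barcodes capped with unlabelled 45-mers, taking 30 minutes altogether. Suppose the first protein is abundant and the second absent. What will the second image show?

Let's draw what survives round one: the antibody and its barcode stay, so we need the fluorescent strand to leave and stay off.

Melting temperatures describe DNA in free solution, where salt is easily changed and released strands diffuse away. Do fixed cells share those properties? A thick tissue might hold salt and trap strands, but here we have a layer only micrometres deep, already accessible to antibodies. Ions leave in seconds and 13-mers in seconds to minutes. Fresh water exchanges take us well below 5 mM sodium, putting room temperature above the melting point. To keep much signal, we would need substantial retained salt or dye sticking, and neither is likely to preserve more than a trace.

Could the old barcodes be relabelled when salt returns? They share the second antibody's sequence, but the 45-mer caps cover the docking site and bind far more stably than a 13-mer. The incoming fluorescent strands are also already paired, leaving little free strand for any uncapped sites.

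So we expect an essentially blank second image, close to ordinary staining background. A very abundant first protein might leave a faint ghost, roughly a few percent at most, which we can check by imaging after capping.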